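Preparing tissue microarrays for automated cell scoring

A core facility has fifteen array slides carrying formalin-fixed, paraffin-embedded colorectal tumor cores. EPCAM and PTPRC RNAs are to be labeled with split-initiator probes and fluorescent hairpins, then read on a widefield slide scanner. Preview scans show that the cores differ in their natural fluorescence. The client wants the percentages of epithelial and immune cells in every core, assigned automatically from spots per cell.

Settle the hairpin concentration before committing the arrays, starting from 6 nM each with overnight amplification. The customary 60 nM can leave target-independent HCR signal after a night's incubation, likely from hairpin sticking or self-polymerization. A scanner records this as readily as a confocal does, so negative cells get scored as positive. Reducing the time sacrifices the brightness needed in the most autofluorescent cores.

Pilot: Treat consecutive spare sections with 6, 20 and 60 nM, and give every concentration a probe-free partner. Omit hairpins from another section. Signal present there is autofluorescence, while additional signal on the probe-free partners is nonspecific amplification. Select the weakest mix that retains detection in known positives, such as tumor glands and lymphoid aggregates. This pilot matters because the benefit has been described by just one group, and its size is unknown.

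Staining:

1. Multiply the desired concentration by the batch volume and divide by the stock concentration. At 6 nM, 1,500 µL requires 3 µL from each of four 3 µM stocks and 1,488 µL of amplification buffer.
2. Hold each hairpin individually at 95 °C for 90 seconds, then at room temperature for 30 minutes, shielded from light. Pre-equilibrate the probed arrays in buffer.
3. Pool the components, dispense 100 µL per array, and make sure the coverslip spans every core. Allow 12 to 16 hours at room temperature without light.
4. Pass the slides through 5× SSC containing 0.1% Tween 20 for 5, 15, 15 and 5 minutes. Counterstain nuclei and use an autofluorescence quencher before mounting.

Scoring: Scan an unlabeled channel to reject autofluorescent cells. Tally spots in enlarged nuclear masks and draw each threshold at the upper tail of that marker's histogram. Review the overlays for plausible morphology and few double positives.

Scope: The output supports classification. Requests for copy numbers call for also testing 60 nM for 45 to 90 minutes. Where EPCAM spots cannot be separated, supply integrated intensity.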